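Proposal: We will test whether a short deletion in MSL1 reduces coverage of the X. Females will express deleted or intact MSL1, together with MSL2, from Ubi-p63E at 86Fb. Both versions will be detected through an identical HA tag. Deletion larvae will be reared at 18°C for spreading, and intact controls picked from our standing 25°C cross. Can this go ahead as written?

Review: Loss of an antibody epitope is no concern, since you stain for the shared tag. However, test and control differ in husbandry as well as in sequence. When husbandry affects protein supply, a weaker protein in greater quantity can look just like the normal one.

Your deletion may get exactly that advantage. Intact MSL1 and MSL2 expressed this way are more plentiful at 18°C than at 25°C, even though GAL4/UAS goes the other way. The cause is unresolved and your deletion is untested, but you risk calling a useful region dispensable.

Please rear the intact controls at 18°C beside the mutants, with equal copy numbers, and blot female salivary glands from both for MSL1 and MSL2. Include wild-type males, using antibodies that recognise the untagged proteins too, because two Ubi copies can already supply up to about three times the male MSL1 level. Use an msl-1 null background, since endogenous MSL1 can bring a defective version to the X, and if coverage looks normal, repeat both genotypes at 25°C before declaring the region unnecessary.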